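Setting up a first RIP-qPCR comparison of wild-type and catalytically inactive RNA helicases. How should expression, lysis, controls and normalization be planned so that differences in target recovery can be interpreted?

Compare percent input at matched protein recovery across three biological replicates.

1. Express identically tagged proteins near endogenous levels, ideally by brief induction in knockout cells, since inactive helicases can be toxic.

2. Lyse cold in 150 mM KCl and 0.5% NP-40 at pH 7.5 with RNase and protease inhibitors. Add 2 mM EDTA to stop ATP turnover, and confirm key results with crosslinking.

3. Include untagged cells, a known target, a nontarget and ideally an RNA-binding mutant.

4. Save 5% input, blot inputs and eluates, and add a spike-in before extraction. Reverse transcribe equal eluate volumes, with no-RT controls.

Measure total eluted RNA too. Inactive helicases can become trapped on abundant RNAs, so lower target recovery need not mean weaker binding.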